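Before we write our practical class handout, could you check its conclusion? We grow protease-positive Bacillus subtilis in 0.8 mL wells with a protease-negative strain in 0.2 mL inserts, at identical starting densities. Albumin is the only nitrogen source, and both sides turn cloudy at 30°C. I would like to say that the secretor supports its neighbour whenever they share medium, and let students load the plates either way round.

That conclusion would mistake success at one ratio for a general rule, and students who reverse the strains may see no growth. With identical densities, the starting non-producer fraction is their volume over the total. Yours is 0.2/1.0, but reversal makes it 0.8/1.0. So many non-producers can stall both strains, probably by taking nitrogen the secretors need to repay the cost of making protease.

Assign both orientations deliberately and have students calculate the fraction first. Add secretors facing sterile medium, which reveals the effect of dilution alone, and duplicate the pairings on glutamate, where both strains should thrive.

Before class, keep secretors in the wells and adjust densities to give 20%, 50% and 80% non-producers at two or three albumin levels. Budget nine days for albumin and three for glutamate, extending until each mixture levels off. Record total yield as density times volume, summed over both sides.

The handout should add that other labs' findings vary: mixtures of other microbes can recover fully or even outproduce secretors alone. Your pilot will show what holds for your strains.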